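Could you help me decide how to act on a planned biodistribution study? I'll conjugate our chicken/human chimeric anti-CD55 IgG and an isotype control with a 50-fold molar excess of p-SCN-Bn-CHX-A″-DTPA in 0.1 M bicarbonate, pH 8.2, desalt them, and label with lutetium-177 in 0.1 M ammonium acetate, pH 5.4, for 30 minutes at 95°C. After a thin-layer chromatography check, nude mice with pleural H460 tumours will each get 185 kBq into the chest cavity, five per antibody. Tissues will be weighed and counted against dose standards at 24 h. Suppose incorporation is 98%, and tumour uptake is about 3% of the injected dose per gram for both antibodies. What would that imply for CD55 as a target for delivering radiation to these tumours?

Consider what the antibody goes through before it meets a tumour cell. At pH 8.2, the chelator attaches to its lysines. A 50-fold excess usually leaves only several chelators per IgG, and one near the binding site could reduce affinity. That might cost some binding, but would have to disable most molecules to erase targeting, which is not the usual outcome.

The antibody then spends 30 minutes at 95°C and pH 5.4. IgG domains unfold at roughly 60–85°C, so within the first few minutes its binding arms lose their structure, and the exposed hydrophobic surfaces begin to aggregate. Cooling will not reverse this to any useful extent. Such heating suits some DOTA-peptide labellings, but CHX-A″-DTPA takes up lutetium at room temperature. The chelator still works on denatured protein, so thin-layer chromatography can show 98% incorporation with essentially no functional antibody left.

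What enters the chest is therefore likely to be denatured, aggregated protein in both groups. It can lodge on pleural and tumour surfaces, be engulfed by macrophages or drain through lymphatics, all independently of CD55. Equal uptake of about 3% of the dose per gram is consistent with that nonspecific retention.

The result would tell you essentially nothing about CD55 as a target, because the labelling would almost certainly have destroyed the antibody. Label at room temperature to 37°C for 30–60 minutes instead. Before using mice, confirm that the product is monomeric by size-exclusion chromatography with radioactivity detection, and measure its immunoreactive fraction on H460 cells, aiming for roughly 70% or more, with binding blocked by excess unlabelled antibody. Reduce the chelator excess if binding remains poor. Only equal uptake with a verified, active antibody would count against CD55 targeting in this model.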